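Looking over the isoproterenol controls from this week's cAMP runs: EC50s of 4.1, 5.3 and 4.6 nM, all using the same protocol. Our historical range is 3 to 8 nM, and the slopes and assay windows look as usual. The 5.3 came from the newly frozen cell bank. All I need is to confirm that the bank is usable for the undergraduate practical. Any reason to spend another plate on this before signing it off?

No, sign it off. An EC50 of 5.3 nM is comfortably within your 3 to 8 nM range, and the 1.3-fold spread across this week's runs is ordinary assay variation. With the usual slope and window, the new bank has shown everything the practical needs.

Record the result and passage number in the bank log, and prepare the class cells with the same recovery time and seeding density. Keep that curve as example data for any students whose plate fails.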